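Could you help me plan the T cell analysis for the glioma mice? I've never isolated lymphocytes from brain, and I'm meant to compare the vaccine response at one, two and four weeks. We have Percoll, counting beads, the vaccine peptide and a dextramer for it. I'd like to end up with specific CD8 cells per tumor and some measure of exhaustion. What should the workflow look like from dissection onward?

I'd use a short digest, a single Percoll spin and separate staining and stimulation aliquots. Practice on two spare tumor-bearing mice first. Plan five or six vaccinated and control mice per time point, checking that controls will survive to four weeks.

Perfuse with 20 mL cold PBS, then weigh the tumor, or consistently take the whole hemisphere if early tumors are invisible. Collect spleen and deep cervical nodes too. Mince, digest in 1 mg/mL collagenase D with 50 µg/mL DNase I for 30 minutes at 37°C, and strain at 70 µm. Resuspend in room-temperature 30% isotonic Percoll and spin at 700 g for 20 minutes without brake. Remove the floating myelin completely and wash the pellet. A 30/70% gradient is cleaner but loses more cells.

Stain with viability dye and Fc block, then dextramer for 10 to 20 minutes at room temperature, then CD45, CD11b, CD3, CD8, CD44, PD-1 and TIM-3. Use a Foxp3 fixation kit for TOX and TCF1. Among PD-1-positive cells, TCF1 marks progenitors, while TIM-3 without TCF1 suggests terminal exhaustion. Stain for IFN-γ and TNF after five hours of 1 µg/mL peptide plus brefeldin A, alongside a no-peptide control. Judge function by IFN-γ intensity and TNF coproduction among responders, compared with spleen. For scarce samples, prioritize dextramer if it held up against IFN-γ in vaccinated practice mice.

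Add beads just before acquisition. Specific cells per tumor equal dextramer-positive CD8 events times beads added, divided by bead events and by the fraction of tumor stained. Report the background-subtracted IFN-γ count alongside, without dividing it by the dextramer count to get a functional fraction. Dextramer may miss tumor cells' infiltrating CD8s with low TCR levels or affinity, especially against a self antigen, while IFN-γ misses deeply exhausted ones.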